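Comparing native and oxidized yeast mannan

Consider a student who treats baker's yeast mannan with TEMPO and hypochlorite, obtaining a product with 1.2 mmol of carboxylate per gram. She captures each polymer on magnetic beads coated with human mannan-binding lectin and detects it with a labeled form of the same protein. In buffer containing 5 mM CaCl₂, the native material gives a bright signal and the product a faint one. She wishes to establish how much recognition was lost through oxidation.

The signal from carboxylated mannan can go on rising with calcium at concentrations where the signal from native mannan no longer changes. A shared 5 mM buffer can therefore widen the apparent difference. Raising calcium to 30 mM or above may close some of the gap, although not all of it.

Stoichiometry is a poor guide here. At 100 ng/mL, the student's product contributes 0.12 µM carboxylate, tens of thousands of times less than the calcium. The solution is not being depleted, but local ion association, charge screening and conformational effects remain possible. The dependence has to be measured.

Begin with 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 at pH 7.4, supplemented with 5, 30 or 100 mM CaCl₂. Use the same supplement from capture through washing to detection. In each buffer, serially halve both polymers from 100 ng/mL to well below 3 ng/mL, near which native mannan can saturate the readout. Include separate blanks, and verify that binding disappears when EDTA exceeds calcium.

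Choose a blank-corrected signal on the unsaturated part of both curves and calculate:

R = concentration of oxidized mannan / concentration of native mannan

A decline in R without movement of the native curve reveals a buffer-dependent component. Base the main comparison on the lowest calcium concentration at which R reaches a plateau, testing further concentrations as required, and present them all. Only the gap left there represents loss that calcium cannot reverse.

Two checks aid interpretation. Because CaCl₂ contributes three times its molarity to ionic strength, 5 mM calcium with 75 mM additional NaCl matches the 30 mM condition, and equal recovery suggests general screening. Size-exclusion chromatography with light scattering tests for fragmentation, which an altered elution profile alone does not prove.

The evidence is narrow and the mechanism unresolved, so other lectins and polysaccharides need their own series. R does not express affinity per residue, and physiological conclusions call for additional measurements near 1.2 mM free calcium.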